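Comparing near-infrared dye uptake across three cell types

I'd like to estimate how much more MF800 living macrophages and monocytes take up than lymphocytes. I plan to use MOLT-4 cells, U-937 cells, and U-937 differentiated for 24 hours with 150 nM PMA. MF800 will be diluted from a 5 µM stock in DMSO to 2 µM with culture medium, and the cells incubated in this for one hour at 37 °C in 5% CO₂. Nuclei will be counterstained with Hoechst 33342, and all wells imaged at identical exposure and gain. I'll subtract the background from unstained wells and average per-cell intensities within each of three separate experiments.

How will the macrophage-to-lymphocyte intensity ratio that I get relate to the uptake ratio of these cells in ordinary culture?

Let's start with what the cells will be sitting in. Going from a 5 µM stock to 2 µM is only a 2.5-fold dilution, so we mix two parts DMSO with three parts medium. That is 40% DMSO, whereas live-cell staining normally uses about 0.1–0.5%. An hour in it at 37 °C will cause severe osmotic stress, permeabilize membranes and probably kill most cells of all three types.

We might wonder whether the dye itself is toxic, but 2 µM for an hour is a modest exposure for an imaging probe, and any harm would probably be small beside the solvent's. Once membranes leak, brightness depends on how much material each cell offers for binding and how much dye survives washing. The larger PMA-treated cells could still look brighter, giving us a believable, reproducible ratio for the wrong reason. Hoechst won't warn us, because it stains both living and dead nuclei, and subtracting unstained wells only removes background.

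Could the damage cancel in the ratio? We can't expect that, because it abolishes the very things that distinguish the living cells, such as endocytosis, transport and dye retention.

So the ratio we get will describe solvent-damaged cells and cannot be converted into the uptake ratio in ordinary culture. It will most likely understate any real macrophage advantage in active uptake, although even that direction isn't guaranteed. Let's first check whether the stock is actually 5 mM, which would give a harmless 0.04% DMSO. If it really is 5 µM, we need a new stock of about 2 mM, diluted 1:1,000 to give 0.1% DMSO. We then give the unstained wells the same solvent concentration and measure only cells that exclude a spectrally separate dead-cell stain, which also checks for toxicity from MF800 itself.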